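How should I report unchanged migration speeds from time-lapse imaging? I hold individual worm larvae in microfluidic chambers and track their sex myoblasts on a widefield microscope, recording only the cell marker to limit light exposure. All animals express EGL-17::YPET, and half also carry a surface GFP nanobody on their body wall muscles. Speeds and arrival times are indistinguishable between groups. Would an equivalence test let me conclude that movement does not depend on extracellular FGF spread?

A quick equivalence test could declare spread unimportant when you never reduced it. Your movies omit the ligand, and a nanobody that traps other tagged proteins can fail with EGL-17::YPET.

Image some siblings by spinning disk, looking for ligand on muscle beside the source cells. If it is absent, replace the nanobody with a single-copy muscle transgene expressing EGL-15(5A), the receptor isoform for EGL-17, plus a separately translated membrane marker. Check that the muscle remains normal and gains ligand only with this transgene.

Also verify that the myoblasts receive less. Quantify ligand within their outlines in z-projections, using correctly positioned cells at matched stages, and compare sink with control by Mann–Whitney test. Cells that stopped early would confound depletion with distance.

Now repeat your tracking. Expect only about half the cells to end up misplaced, so show individual trajectories as well as mean speeds. Those that arrive may be managing on residual FGF. Don't assume a particular change in speed, as that needs to be measured in your chambers.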